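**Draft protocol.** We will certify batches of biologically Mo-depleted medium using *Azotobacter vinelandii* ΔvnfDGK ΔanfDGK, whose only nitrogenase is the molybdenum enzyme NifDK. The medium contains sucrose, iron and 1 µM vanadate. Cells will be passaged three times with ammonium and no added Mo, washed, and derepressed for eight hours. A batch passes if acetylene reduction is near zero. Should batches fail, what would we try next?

**Comments.** Molybdenum stored in the inoculum is the obvious worry, but your three passages are the standard way to exhaust it.

The weaker assumption is that withholding one ingredient must silence the readout. Systems can adjust and deliver the same output by other means. A protein can keep its affinity for DNA after losing a thymine methyl that it normally recognises, probably because the complex rearranges. Here molybdenum is the missing piece, and the cells can still make a possible replacement, the vanadium cofactor. You would overestimate contamination and reject good medium.

Even after rigorous depletion, this strain can make about as much ethylene as its parent, with the same 0.6% ethane. It accumulates NifDK, plausibly loaded with that cofactor, so the ethane would not prove contamination by cells with alternative nitrogenases either. Before repeating any depletion:

1. Drop the near-zero criterion, and calibrate for roughly 2 nmol ethylene/min/mL at OD600 1.
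2. Judge batches by cellular Mo, using ICP-MS and aiming below 0.7 pmol per mL at OD600 1.
3. Allow roughly 0.2 nmol ethylene/min per pmol Mo. At that limit, Mo explains under a tenth of the expected rate.
4. If strain identity is in doubt, confirm the deletions by PCR and immunoblot for NifDK, VnfK and VnfG.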